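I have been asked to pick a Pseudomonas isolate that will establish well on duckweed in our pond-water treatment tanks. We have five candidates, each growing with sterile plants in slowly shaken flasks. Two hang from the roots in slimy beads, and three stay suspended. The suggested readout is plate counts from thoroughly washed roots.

Those beads could be biofilm, and thorough washing could strip them and make good colonizers look poor. I will use two gentle dips throughout and photograph roots before and after. Alongside direct counts, I will float a colonized plant with a marked sterile one in fresh medium, shake for 48 hours, and count bacteria on the new root. If the rankings differ and much visibly washes away, transfer gets more weight. This reasoning comes from one Bacillus lineage, so my photographs must show whether Pseudomonas sheds the same way.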